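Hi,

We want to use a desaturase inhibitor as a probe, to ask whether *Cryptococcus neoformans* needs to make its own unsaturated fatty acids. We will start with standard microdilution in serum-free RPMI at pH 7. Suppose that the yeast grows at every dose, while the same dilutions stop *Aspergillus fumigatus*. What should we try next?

Hi,

Most people would blame degraded compound, but inhibition of *Aspergillus* would answer that.

You would be inferring that something is dispensable from a single comfortable setting, where a handicap may cost nothing. Zebrafish muscle weakened by steroids looks intact until the larvae are warmed and swim, probably because idle fibres bear little load.

Standard plates sit in air, without the CO2 of a host, so you could wrongly declare the pathway unnecessary. An inhibitor of it can appear inactive against *C. neoformans* in air and still block growth in 5% CO2.

Repeat with paired plates in those two atmospheres, both at 35°C for 72 hours, each with drug-free controls. If inhibition appears in CO2, cross the inhibitor dilutions with oleic acid dilutions there, including about 16 µg/mL. Rescue would support a need for the pathway under that atmosphere, without identifying the enzyme hit.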